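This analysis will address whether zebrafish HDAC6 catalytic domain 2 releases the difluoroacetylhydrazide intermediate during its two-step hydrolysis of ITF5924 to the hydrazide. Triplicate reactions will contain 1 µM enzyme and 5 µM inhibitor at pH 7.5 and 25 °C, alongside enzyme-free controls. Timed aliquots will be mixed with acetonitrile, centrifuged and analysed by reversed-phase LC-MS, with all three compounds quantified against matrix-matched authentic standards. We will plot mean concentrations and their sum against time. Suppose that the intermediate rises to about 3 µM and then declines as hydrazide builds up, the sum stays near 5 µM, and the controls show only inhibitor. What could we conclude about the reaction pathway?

Your LC-MS measures everything extracted after acetonitrile denatures the enzyme, so bound and free intermediate give the same signal. An intermediate that never left the active site could therefore look released. However, 1 µM enzyme can hold at most about 1 µM in its active sites, and you see 3 µM. The enzyme concentration would have to be underestimated threefold to explain that, and any inactive protein only lowers the ceiling.

Could the workup create the intermediate instead? The enzyme-free controls show that buffer, solvent and ionization do not generate it from the inhibitor. A trapped enzyme complex might break down to it during quenching, but that is subject to the same 1 µM ceiling, and several extra turnovers during denaturation are implausible. Matrix-matched standards and a sum that stays near 5 µM also argue against a threefold calibration error or a substantial missing product.

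You can conclude that the enzyme releases the difluoroacetylhydrazide, with at least about 2 µM free at the peak. Without release, it would have stayed at or below about 1 µM. Its later decline as hydrazide rises supports the sequence of inhibitor to intermediate to hydrazide, with no major side route. Rebinding and a second enzymatic hydrolysis is the likeliest explanation for that decline, though showing this directly would take incubating the authentic intermediate with and without enzyme, since your controls never contain it. Some molecules may still complete both steps without leaving the site.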